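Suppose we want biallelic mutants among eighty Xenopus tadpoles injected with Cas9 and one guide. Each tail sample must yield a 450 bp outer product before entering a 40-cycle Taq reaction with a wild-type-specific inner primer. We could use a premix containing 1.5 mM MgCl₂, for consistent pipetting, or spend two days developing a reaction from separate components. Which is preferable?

Poor DNA might seem the chief danger, but requiring an outer product keeps failed extractions from being called mutants.

The untested assumption is that a small obstacle amounts to a complete block. When opportunities are plentiful and detection is sensitive, rare escapes add up. Mice whose toxin receptor gene is held off by a genetic stop signal can still develop liver scarring during weeks of dosing, possibly because the stop leaks across a large cell population.

Here the obstacle is a primer mismatch, and abundant outer product supplies the opportunities. Escapes would make fully edited tadpoles appear to retain wild type.

Develop the reaction, because small indels can amplify at 1.5 mM MgCl₂. Reports conflict, and a frog locus must be checked directly. Using wild type and known one-base mutants, compare an annealing gradient in the premix with a 0.75–1.5 mM magnesium series at 200 µM dNTPs. Include 0.8, 0.85, 0.9 and 1.0 mM, since the window can be very narrow. Keep the premix if heat alone discriminates. Otherwise, work just above the concentration where wild type vanishes, confirming three times that it amplifies while mutants stay blank.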